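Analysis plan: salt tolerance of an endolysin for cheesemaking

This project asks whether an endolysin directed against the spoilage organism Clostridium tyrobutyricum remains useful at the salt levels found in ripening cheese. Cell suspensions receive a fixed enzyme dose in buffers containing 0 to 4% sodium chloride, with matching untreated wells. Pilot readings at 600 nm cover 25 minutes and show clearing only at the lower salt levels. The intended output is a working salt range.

Because unfavorable buffers can postpone rapid lysis, pilot slopes will not define the range. Recording will last at least three hours. That minimum is provisional, so unfinished curves will be followed longer.

Completed, control-corrected curves will be fitted to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with upper and lower plateaus A1 and A2, midpoint t0, and width τ. Each salt level will receive both a lag, t0 − 2τ, and a maximal rate, (A1 − A2)/(4τ), so that late lysis is not scored as lost activity.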